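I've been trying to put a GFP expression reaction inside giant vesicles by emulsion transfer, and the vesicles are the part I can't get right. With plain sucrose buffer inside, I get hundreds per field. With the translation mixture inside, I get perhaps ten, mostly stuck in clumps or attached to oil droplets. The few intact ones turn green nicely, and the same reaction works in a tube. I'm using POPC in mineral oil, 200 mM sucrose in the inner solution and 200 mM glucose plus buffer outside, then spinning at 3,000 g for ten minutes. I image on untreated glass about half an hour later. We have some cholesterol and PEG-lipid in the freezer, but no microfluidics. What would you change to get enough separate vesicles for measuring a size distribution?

My best bet is osmotic mismatch. The translation mixture adds several hundred mOsm or more to your sucrose, so the vesicles probably swell and burst. Measure the complete inner solution and match the outside to within about 20 mOsm. Ideally, use the reaction's own salts and small molecules plus 200 mM glucose, which also limits nutrient loss. Without an osmometer, try 400, 600, 800 and 1,000 mM glucose in your buffer.

Next, protein and magnesium can disrupt the monolayer and promote clumping. Add 2 to 5 mol% PEG-lipid, use about 0.5 mg/mL total lipid thoroughly dissolved in dry oil, and let the interface settle for 30 minutes. Emulsify about 10 µL in 200 µL of cold lipid oil. Hold back cholesterol, which incorporates poorly by this method.

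Bare glass also ruptures vesicles in magnesium buffers, so coat it with 1 mg/mL BSA or casein for 15 minutes and rinse. Remove all the oil before collecting the pellet with a fresh, cut tip.

To separate the causes, run matched outer solution with and without PEG-lipid, plus a protein-free inner mixture. If only the protein-free version works, double the lipid and lengthen the settling time. If oil droplets persist, try 1,000 g.

For sizing, image in a sealed spacer chamber and measure a few hundred isolated vesicles across three preparations.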